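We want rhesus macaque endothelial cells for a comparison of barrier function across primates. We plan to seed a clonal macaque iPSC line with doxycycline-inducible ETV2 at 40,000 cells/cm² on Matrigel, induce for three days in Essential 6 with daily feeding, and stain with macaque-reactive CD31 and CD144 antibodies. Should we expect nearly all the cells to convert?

Your plan assumes that once the signals maintaining stem cells are withdrawn, any nourishing medium will let a forced factor finish the job. Yet the remaining ingredients also act on cells, and the same genetic switch can produce very different mixtures in different media.

Here the remaining ingredients include the insulin in Essential 6. In human ETV2 lines, adding insulin can lower endothelial purity, and sparse seeding is also unfavourable. I therefore suspect that you'll get a mixed culture, whose leaky monolayer you could mistake for a species difference.

I can't give you a macaque figure. Human cells can exceed 90% purity in plain, insulin-free DMEM/F12, against about 80% in mTeSR and 30% in LaSR. Both of the latter contain insulin, so it isn't the whole explanation. The cause is unknown, and even the human results vary among laboratories.

Settle it with a small plate before any barrier work. Seed at 100,000, 200,000 and 300,000 cells/cm², aiming for near confluence the next day. At each density, compare Essential 6 with unsupplemented DMEM/F12, giving both 1 µg/mL doxycycline. On day 3, measure the double-positive fraction and the yield per cell seeded. If the human pattern carries over, the plain medium should give purer cultures despite losing cells. In that case, induce densely in it, and rebuild numbers afterward on collagen IV in endothelial growth medium.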